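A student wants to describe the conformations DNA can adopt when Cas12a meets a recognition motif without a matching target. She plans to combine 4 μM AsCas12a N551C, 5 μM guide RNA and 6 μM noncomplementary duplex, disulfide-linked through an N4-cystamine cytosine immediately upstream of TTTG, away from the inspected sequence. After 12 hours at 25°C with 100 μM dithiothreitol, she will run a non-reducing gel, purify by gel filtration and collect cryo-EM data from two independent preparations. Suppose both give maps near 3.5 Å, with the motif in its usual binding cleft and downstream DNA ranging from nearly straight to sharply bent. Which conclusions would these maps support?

My first question is what the cysteine and tether do besides keeping a weakly bound duplex nearby. Could they disable Cas12a or hold the DNA somewhere unproductive? To explain these maps, they would have to force downstream bending while leaving recognition intact. Yet the motif sits in its normal cleft, the link is upstream of it, and the inspected DNA takes several shapes. A short, flexible linker there should raise occupancy but has little leverage on the downstream helix. Cleavage of a tethered, matching target would confirm catalytic competence, though I see no particular reason to expect failure.

Next I consider the dithiothreitol, which can break disulfides. At 100 μM it also promotes exchange with the cystamine group and gradually oxidises, so it suits this reaction, and the non-reducing gel will show the yield. Twelve hours at 25°C should cause little cleavage without a matching target to activate the nuclease, and gel filtration removes excess nucleic acid and aggregates.

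Finally, grid surfaces and particle selection could favour certain shapes in both preparations. That could readily shift their proportions, but is much less likely to create a series of well-resolved, correctly docked complexes.

I would conclude that guide-loaded Cas12a can engage TTTG normally without a matching target, and that the adjacent DNA in this tethered complex adopts nearly straight to sharply bent conformations. Bending therefore does not require extensive guide pairing. This fits a role in target inspection, although the maps do not establish the states' order, lifetimes or proportions in untethered complexes.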